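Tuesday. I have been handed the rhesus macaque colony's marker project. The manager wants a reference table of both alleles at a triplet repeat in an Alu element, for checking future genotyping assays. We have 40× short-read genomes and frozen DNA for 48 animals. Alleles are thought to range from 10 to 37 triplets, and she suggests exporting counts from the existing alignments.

I should sequence long-read amplicons deeply for all 48 animals and use the alignments for SNP haplotypes. A 37-triplet allele occupies 111 bases, leaving little room in a short read for anchoring in an already repetitive flank. In humans, standard callers can disagree with amplicons for most carriers of longer normal alleles at such a repeat. That evidence is narrow, and I cannot assume the same rate in macaques, but the geometry carries over.

Could I redo just the messy calls? No, because an animal with an overlooked allele may appear neatly homozygous.

I will place long-range primers in unique sequence, note the gel bands, and aim for around 3,000 nanopore reads across the repeat per animal. Then I will run TRGT with fixed boundaries and examine the reads for stutter and dropout.

This table will judge other assays, and extra depth cannot remove a basecalling offset. I will lock one model for the project and hold the table back until fragment analysis supports the counts in a subset covering short and long alleles.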